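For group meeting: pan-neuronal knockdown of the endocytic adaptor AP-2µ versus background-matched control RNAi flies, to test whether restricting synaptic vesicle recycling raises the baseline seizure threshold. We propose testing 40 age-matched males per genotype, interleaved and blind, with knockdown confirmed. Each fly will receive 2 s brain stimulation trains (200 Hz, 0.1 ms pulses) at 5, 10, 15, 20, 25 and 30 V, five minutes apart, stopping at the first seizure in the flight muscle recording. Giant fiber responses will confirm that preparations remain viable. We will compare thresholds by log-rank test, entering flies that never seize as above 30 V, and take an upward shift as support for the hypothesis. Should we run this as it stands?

The matched backgrounds, blinding and confirmed knockdown take care of the obvious comparison problems, and treating flies that never seize as above 30 V is reasonable. So let's think about what a fly has been through by the time it reaches its threshold.

An ascending series measures baseline threshold only if each failed train leaves the brain as it found it. Five minutes may be enough when vesicle recycling is normal, but recycling is exactly what we're impairing. Each train is 400 pulses, so a fly tested at 25 V has already received 1,600. The weakest trains may recruit few neurons, but those just below threshold probably drive plenty of release. If controls refill their vesicle pools between trains and knockdowns don't, the knockdowns could become harder to seize as we climb. We'd then see the predicted upward shift even if both genotypes started with identical thresholds.

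Would the giant fiber check catch that? Not reliably. That pathway is partly electrical and has a large safety margin, so it can respond while the chemical synapses that sustain a seizure are depressed. The log-rank test can't help either, because voltage and the number of previous trains rise together. We could wait longer, but we don't know the knockdown's recovery time, so any interval would be a guess.

Depletion within a single train is different, since that's a legitimate way for restricted recycling to protect a rested fly. It's the carryover that undermines the word "baseline", and we can remove it outright.

So I wouldn't run the ladder as it stands. Let's give each fly one train at a randomly assigned voltage and compare the voltage at which half seize, using logistic regression. Forty flies per genotype gives only six or seven per voltage, so we should budget for more. A rightward shift in those previously unstimulated flies would support the hypothesis.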